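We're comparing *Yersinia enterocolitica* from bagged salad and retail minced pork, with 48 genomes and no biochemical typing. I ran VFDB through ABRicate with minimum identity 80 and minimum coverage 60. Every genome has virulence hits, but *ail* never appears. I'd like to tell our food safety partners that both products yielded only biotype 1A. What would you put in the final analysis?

Start by adding a biotype 2/3 or 4 genome known to contain *ail*, keeping your settings. If its gene goes undetected, your zeros are uninterpretable. That search can miss all carriers in your species despite finding other virulence genes and even *Y. pseudotuberculosis ail*.

Next, annotate both food sets with Bakta and check possible *ail* genes against a *Y. enterocolitica* reference by alignment. Hold off on claiming absence until then. Even confirmed negatives won't establish biotype 1A alone, so compare sequence types, *ystA* and *ystB* too.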